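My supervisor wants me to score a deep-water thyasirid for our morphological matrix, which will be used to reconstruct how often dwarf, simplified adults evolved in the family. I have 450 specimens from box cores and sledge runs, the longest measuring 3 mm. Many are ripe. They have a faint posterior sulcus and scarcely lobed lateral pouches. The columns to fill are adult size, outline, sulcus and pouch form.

The states I am about to enter are also those a larger thyasirid can show when young. If I score a growth stage, the analysis could invent an origin of dwarfism. Ripeness does not protect me, since form can keep changing afterwards. Nor does having 450, because skimming and small cores could miss large individuals everywhere.

So the scoring depends mainly on finding other material. I will ask museums for regional trawls logged as digging deep and returning heavy loads of sediment, and search them even among shells placed in other genera. Prodissoconch size and sculpture, or DNA, will tell me which belong. Then I will order the specimens by length, plot their proportions, and follow the sulcus and pouches through the series.

If larger members turn up, I will score those. If ample deep samples also end near 3 mm, "minute" is defensible. Otherwise I will enter question marks, note observed and ripe sizes separately, and run the reconstruction under both alternatives. Support for hidden large adults is limited, so I must not assume they exist either.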